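Whatever is removed during an experiment will be undercounted at its end. Small fibrin clots injected into a rat's brain circulation, for instance, block vessels but can be gone a day later. Investigators add indestructible beads, because an empty brain cannot otherwise distinguish clearance from failed delivery.

Similarly, rat stem cells can supply kidneys to mouse embryos that lack them, but the successful embryos die during gestation, probably from heart defects. Collection at birth finds only failures. In each case, "no longer present" is easily read as "never happened".

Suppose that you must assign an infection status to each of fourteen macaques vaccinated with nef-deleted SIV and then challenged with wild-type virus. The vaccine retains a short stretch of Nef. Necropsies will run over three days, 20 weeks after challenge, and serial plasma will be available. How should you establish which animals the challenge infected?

Twenty weeks allows an infection to go the way of the clots and embryos, so PCR alone may exaggerate sterilising protection. You cannot add beads, but Nef offers a built-in marker: PCR-negative animals can retain the protein, or immune memory of it. The accuracy of these markers is not established.

1. Identify overt infection by strain-specific PCR on plasma and tissues.
2. Stimulate viable mesenteric node cells with overlapping Nef 15-mers, omitting the retained stretch, at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor. Measure T cell IFN-γ, TNF-α and IL-2, subtracting medium-only background.
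3. Stain spleen for wild-type Nef, scoring blind against uninfected, vaccine-only and challenge-only tissue.
4. Record animals with traces but no challenge viraemia as probable controlled or cleared infections, separately from overt cases and wholly negative animals.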